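An intervention looks weaker than it is when some supposedly treated cells escape it. I've been reading about cultures given three or more plasmids together. Many cells expressing the marker fail to express the full set, and nobody knows why. Counting them all as complete understates what each complete cell produces.

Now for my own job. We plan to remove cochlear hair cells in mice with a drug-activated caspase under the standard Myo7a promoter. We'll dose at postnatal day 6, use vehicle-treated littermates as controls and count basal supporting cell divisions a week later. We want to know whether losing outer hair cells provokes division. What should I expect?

I'm treating possession of a construct as proof of expression, so escapers could hide a response. My transgenic animal corresponds to the marked culture, and its non-expressing hair cells to the incomplete cells. I expect basal outer hair cells to escape direct killing, and I might wrongly decide that their loss provokes nothing.

That location comes from knowledge of this promoter, not from the analogy. It follows the canonical isoform only, running strongly in inner hair cells, weakly in apical outer hair cells and essentially not in basal ones, whose MYO7A apparently has another start site. I'll replace it, trying Pou4f3 elements. Then I'll score caspase expression at day 6 and surviving MYO6-positive cells after dosing, separately for each hair cell type and turn.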